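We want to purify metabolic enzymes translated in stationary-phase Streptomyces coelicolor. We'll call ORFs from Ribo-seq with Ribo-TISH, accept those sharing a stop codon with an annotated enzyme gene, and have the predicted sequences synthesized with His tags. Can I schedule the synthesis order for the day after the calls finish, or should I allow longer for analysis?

You would be verifying one end of each sequence and then relying on its entire length. An acceptance test that narrow passes incomplete items as readily as complete ones, and the defect emerges only when someone uses them.

Most Ribo-TISH calls in bacteria are short fragments lying inside genes. Those in frame will pass your filter, so you could pay for dozens of C-terminal stubs and then blame their inactivity on folding.

Allow a few more days, because a matching stop doesn't mean that you have the gene. Keep that condition for frame, but also require the call and the annotated coding region to overlap by at least 70% of each one's length, on the same strand. Count the matches at 1% and 90% too. A large fall from the loosest count points to truncation, which you can confirm in a genome browser. If few survive, rerun with DeepRibo or REPARATION. Even 90% overlap doesn't validate a start site, so resolve any starts that disagree with the annotation before ordering.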